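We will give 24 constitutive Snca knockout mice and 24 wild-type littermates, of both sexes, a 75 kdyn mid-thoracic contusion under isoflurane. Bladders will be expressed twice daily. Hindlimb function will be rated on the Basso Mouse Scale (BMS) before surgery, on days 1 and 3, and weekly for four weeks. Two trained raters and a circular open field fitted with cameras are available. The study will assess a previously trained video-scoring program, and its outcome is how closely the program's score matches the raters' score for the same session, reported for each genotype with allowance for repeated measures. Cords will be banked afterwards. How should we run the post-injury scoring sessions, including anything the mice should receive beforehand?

A mouse on day 1 has just had a laminectomy and contusion, so it needs pain relief, and the tempting worry is that the drug will alter its walking. Buprenorphine can indeed change activity and tail posture, and mice lacking alpha-synuclein might respond differently.

But see where that altered movement goes. It reaches the raters' eyes and the cameras at the same moment, and your outcome is the difference between the two resulting scores. A drug that lowers performance lowers it for both. That could complicate a study of recovery, but it gives no reason to withhold or delay analgesia here. Any effect on the banked cords can be documented and does not justify untreated pain.

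Could medication make the movement harder to score? Heavy sedation might leave too little to judge, but ordinary doses are unlikely to, and medicated mice are the animals the program will meet in practice. Early scores will cluster near zero and flatter the agreement, although later sessions should supply a wider range. A full bladder can disturb stepping and wet the floor, which routine expression beforehand resolves.

The two routes to a score can still separate or contaminate each other. Raters leaning over the field may hide the paws from a camera, and a recording of different minutes may miss the few steps that decided their score. Conversely, raters who see the program's output may drift towards it, making agreement look better than it is.

I would give both genotypes the same veterinary-approved analgesia, such as buprenorphine for at least 72 hours with more as needed, and keep to that schedule on scoring days. Express bladders about half an hour beforehand, then have both raters score the standard four minutes, at a consistent time of day, in the field familiar from baseline testing. Take two precautions: record exactly those minutes with the raters clear of the cameras, and keep the raters blind to genotype and program output. I am confident this will measure agreement fairly.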